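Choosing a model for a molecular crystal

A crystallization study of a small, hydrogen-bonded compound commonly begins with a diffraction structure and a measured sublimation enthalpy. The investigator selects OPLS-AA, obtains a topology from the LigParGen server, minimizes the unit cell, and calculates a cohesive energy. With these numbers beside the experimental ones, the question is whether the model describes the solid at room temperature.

These numbers come from charges that LigParGen calculates for each molecule. Tabulated OPLS-AA assigns charges by atom type, so the two are effectively different force fields. LigParGen's urea crystal collapses into a dense amorphous solid, probably through excessive charges, although its minimized cell and cohesive energy look acceptable. Other compounds need individual testing.

Compare both charge sets, then simulate both models in a 5 × 5 × 5 supercell for at least 10 ns at 300 K and ambient pressure, scaling axes independently. Interpret energies only if the trajectory retains the experimental packing.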